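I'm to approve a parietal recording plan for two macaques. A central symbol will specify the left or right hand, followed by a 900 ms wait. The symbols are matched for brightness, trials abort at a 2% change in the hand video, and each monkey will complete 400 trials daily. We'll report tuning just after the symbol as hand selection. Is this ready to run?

Most people would ask whether one symbol is brighter, but they're matched. What bothers me is that we treat everything below a limit as zero. A limit caps the size of a disturbance while leaving it free to differ between conditions, and a consistent difference survives averaging.

Here a monkey could stir the cued hand slightly and still pass. The command for that twitch, or the sensation of it, might produce a short burst of hand tuning. We'd overestimate selection signals in parietal cortex. The evidence for this route is thin and correlational, but even a 1–2% threshold can admit instruction-specific movement.

So it isn't ready. I'll have continuous luminance and centroid traces saved for each hand, referenced before the symbol. For each monkey, using accepted trials only, I'll decode the instructed hand from cue and delay motion with cross-validated linear discriminant analysis, against shuffled labels. If that succeeds, its tuning gets reported as possibly movement-related. Before writing "selection", I want to see the burst in a monkey whose motion tells me nothing.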